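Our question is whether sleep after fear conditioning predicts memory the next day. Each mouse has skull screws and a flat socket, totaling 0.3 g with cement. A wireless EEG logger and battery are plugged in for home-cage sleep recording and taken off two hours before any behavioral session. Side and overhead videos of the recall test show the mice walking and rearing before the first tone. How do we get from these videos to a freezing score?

The logger is off the animal during recall, which determines what stillness can mean. A mouse wearing a heavy device may prop it against the floor or wall, and neither software nor an observer can then separate rest from freezing. These mice carry only a small socket and explore normally, so ordinary motion scoring applies.

The score follows from how video records movement. With a fixed camera and steady lighting, pixels change between frames because of noise or because the mouse moves. Let m(t) be the number of changed pixels in frame t. During freezing, only breathing and noise remain, so m(t) falls below some threshold T. Since observers can recognize freezing in an unburdened mouse, choose T to match hand-scored clips, and check it on different clips.

Brief pauses also lower m(t), so require a minimum run below T, commonly one second. For each tone, this gives:

Percent freezing = 100 × (frames in qualifying runs) / (all frames during the tone).

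Confirm that the score is low at baseline and rises with the tone. Then average across tones for each mouse and relate that value to its sleep.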